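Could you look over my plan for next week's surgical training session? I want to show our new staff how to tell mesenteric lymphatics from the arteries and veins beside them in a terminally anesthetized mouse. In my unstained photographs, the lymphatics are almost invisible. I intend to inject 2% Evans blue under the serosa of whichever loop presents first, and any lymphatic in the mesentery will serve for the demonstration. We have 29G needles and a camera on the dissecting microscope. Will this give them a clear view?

Blue lymphatics appear because dye deposited in the gut wall enters the initial lymphatics with tissue fluid and is carried into the collecting vessels of the mesentery. Evans blue does this within minutes, and it suits your session.

At 2%, it also spreads along the bowel and into neighboring vessels and nodes. That matters when someone must assign a short segment to its own node, a job for Chinese calligraphy ink, which stays local yet drains. You have said that any lymphatic will serve, so there is no assignment for the spread to confuse. Go ahead with the blue dye.

Lay out a loop without stretching the mesentery, keep it moist with warm saline, and start the camera. Insert the needle flat with its bevel up and inject a small volume, about 10 µl. Check for a pocket under the serosa, which tells you that the dye has not entered the lumen. Over the next few minutes, point out the blue channels beside the red blood vessels and photograph the clearest ones.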